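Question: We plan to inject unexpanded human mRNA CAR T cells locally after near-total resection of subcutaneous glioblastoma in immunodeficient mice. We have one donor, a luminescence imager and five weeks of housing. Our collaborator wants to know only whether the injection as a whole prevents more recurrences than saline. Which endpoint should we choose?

Best answer: Your treatment comes in a carrier with activity of its own, which can conceal a benefit when the carrier also serves as the baseline. In proton channel recordings, for instance, a zinc-removing additive hides activation by albumin, probably because it has already done the same job.

Likewise, unexpanded T cells without a CAR can clear roughly 80–100% of tumours in your model. That is why studies of the CAR's own contribution need tumour burden during days 2–8.

But you are asking about the whole injection, so CAR-independent cures count as successes. Use ordinary one-month remission. Randomise to cells or saline, score blind, compare the proportions with Fisher's exact test, and report the difference as the effect of the complete product.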